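To test whether a kinase remodels a protein complex, biochemists isolate one subunit and measure its partner. If the kinase touches only one complex in a hundred, even a large effect disappears among the rest. Isolating the kinase-bound complexes reveals it. In general, a measurement must distinguish the responding group from its companions.

Exercise.

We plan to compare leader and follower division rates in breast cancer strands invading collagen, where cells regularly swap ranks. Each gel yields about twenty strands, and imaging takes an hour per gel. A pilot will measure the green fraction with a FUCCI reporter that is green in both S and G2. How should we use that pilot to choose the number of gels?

Solution. A sample-size calculation inherits whatever its pilot measurement blends together. Green corresponds to the whole stock of complexes, and G2 cells, which are about to divide, to the informative subset. The match is imperfect, because S cells can do more than dilute: their gradient can run the other way. We therefore need both profiles.

Cells in these strands can synthesise DNA as followers and travel tipward during G2. Leaders may then divide most often while taking up EdU least often. Green would understate the difference, suggesting an enormous experiment or none worth doing, and EdU alone could give the wrong sign. Not every laboratory finds this, so the pilot must check.

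Redesign it to score EdU, mitotic phospho-histone H3, and G2 (cytoplasmic cyclin B1 without phospho-histone H3) by rank. A tipward rise in G2/S suggests drift. Test that with 15- to 120-minute EdU pulses and immediate fixation, expecting older, EdU-negative G2 cells further ahead. Calculate replication from the raw mitotic fractions and their variation between gels, after confirming live that they reflect divisions per cell-hour.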